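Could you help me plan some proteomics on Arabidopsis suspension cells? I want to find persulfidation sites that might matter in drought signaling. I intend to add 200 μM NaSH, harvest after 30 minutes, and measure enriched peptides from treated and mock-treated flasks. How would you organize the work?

These data arise by capturing putative persulfide peptides, which untreated cells also yield, so induction shows only in treated-to-mock ratios. In human HEK293 cells, your pulse measurably lifts hardly any sites, while polysulfide lifts nearly all those quantified. Results vary across labs without a known cause, and 1 to 24 hours with sulfide salts raises overall persulfidation in several other mammalian cell types.

Neither finding settles what plant cells do. Run a few flasks through your assay first, comparing mock, NaSH and Na₂S₄ as the positive control. Scale up NaSH only if it exceeds mock.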